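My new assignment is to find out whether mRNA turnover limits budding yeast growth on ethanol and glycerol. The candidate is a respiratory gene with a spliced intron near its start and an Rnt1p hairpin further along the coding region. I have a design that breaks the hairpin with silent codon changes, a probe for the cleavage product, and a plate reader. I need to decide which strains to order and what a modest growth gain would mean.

I can't interpret a modest gain from that allele alone. BDF2 is my warning: its silent hairpin edit gives no detectable Rnt1p product, but introduces a 3′ splice site that yeast uses, and rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion. My gene may or may not do this, though it has the necessary upstream 5′ splice site. I'll therefore order a small in-frame hairpin deletion as well. Both strains go into ethanol and glycerol together, under conditions giving clear rescue below the ceiling, before I judge turnover.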